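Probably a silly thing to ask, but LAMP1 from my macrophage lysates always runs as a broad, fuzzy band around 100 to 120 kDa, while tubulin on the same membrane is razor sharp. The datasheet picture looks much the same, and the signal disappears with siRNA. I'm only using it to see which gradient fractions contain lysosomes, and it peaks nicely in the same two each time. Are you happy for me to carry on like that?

Yes, carry on, because that is just how LAMP1 should look. The polypeptide is only about 40 kDa, and the rest of its apparent size comes from a dense coat of sugars. These vary from molecule to molecule, so the protein spreads into a broad band, whereas tubulin has no such coat and runs sharply. The crisp tubulin also shows that your gel and transfer are fine, and losing the signal with siRNA is strong evidence that the antibody is seeing the right protein.

For locating lysosomes, a reproducible peak in the same two fractions is what you need, and there's nothing to gain from trying to sharpen the band. If you want to plot the distribution, load equal volumes of each fraction, box the whole smear on an unsaturated image and express each lane as a percentage of the total across the gradient. When you write it up, call them LAMP1-positive or lysosome-enriched fractions, since late endosomes carry LAMP1 too, and keep the siRNA blot handy in case anyone asks about specificity.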